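Biological functions lean on shared parts, so an alteration aimed at one can cost another. Today's reading gave me two examples.

A mutation meant to stop the kinase BRAF from pairing also weakens its binding to certain inhibitors. When a drug response disappears, pairing looks necessary, although there may simply be less drug bound.

Stripping lysines from GFP is meant to protect it from disposal when it stalls on yeast ribosomes, so that it can aggregate. But the altered protein accumulates poorly, possibly through misfolding, and reveals little aggregation. That side effect would hide a phenomenon, whereas BRAF's inflates one.

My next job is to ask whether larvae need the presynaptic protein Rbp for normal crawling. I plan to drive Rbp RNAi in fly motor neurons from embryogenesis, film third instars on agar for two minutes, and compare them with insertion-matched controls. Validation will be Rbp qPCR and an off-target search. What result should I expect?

I too am treating one intervention as one loss, in machinery whose members depend on each other. Rbp corresponds to the pairing surface or the lysines, and its partners to the drug binding or abundance assumed to survive. Release should weaken, and I could overcredit Rbp for any slowing. Crawling itself should stay near normal, however, possibly because potassium channel transcripts also drop and raise excitability in compensation.

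Neither planned check can establish a single-gene perturbation. Rbp RNAi takes away about half of unc-13 mRNA and reduces cac and Rim, perhaps through shared regulation. I'll make those primary readouts in sorted neurons. Since this is behaviour, I'll add Shaker, Shab, Hk, qvr and SKIP, with para to reveal any general decline. If partners drop, I'll attribute the crawling result to the combined change.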